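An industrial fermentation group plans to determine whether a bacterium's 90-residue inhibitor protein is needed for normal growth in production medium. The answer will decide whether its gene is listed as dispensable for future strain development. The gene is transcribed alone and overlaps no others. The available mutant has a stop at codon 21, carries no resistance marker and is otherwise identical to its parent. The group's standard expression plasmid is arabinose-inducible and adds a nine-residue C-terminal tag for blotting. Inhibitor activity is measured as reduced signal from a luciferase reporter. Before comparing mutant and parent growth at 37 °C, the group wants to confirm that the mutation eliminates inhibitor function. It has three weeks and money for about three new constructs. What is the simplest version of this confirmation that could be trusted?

A stop at codon 21 leaves only 20 of 90 residues, so loss of function is likely. Effects on neighboring genes or from the strain background are largely excluded, because the gene is transcribed alone, overlaps nothing and is mutated without a marker in an otherwise identical strain.

Those facts do not exclude residual activity from the short peptide, stop codon readthrough or a downstream translation start. Each is fairly unlikely, but a little activity might sustain normal growth and cause a needed gene to be listed as dispensable.

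The obvious test is to express the normal and mutant genes from the standard plasmid. However, nine extra residues could disable such a small protein if its C terminus contributes to folding or binding, making both versions look inactive. A blot would not establish activity, and could not detect the peptide ending before the tag. Omitting the tag solves only part of the problem, since induced plasmid expression could exaggerate residual activity, and any glucose in the medium could suppress induction.

Measuring the reporter in the existing strains avoids these problems. Yet a brighter mutant than parent would show only that activity is reduced. Showing that it is eliminated requires a reference with none, which a clean deletion provides. Three weeks is plausible for this if the organism is routinely engineered.

The group should therefore skip the expression plasmid, make an unmarked deletion of the coding region, and put the same reporter into the parent, stop mutant and deletion. This takes at most two constructs. Luminescence per cell density should be compared in several independent cultures at matched growth phase, in production medium at 37 °C. The parent must be clearly dimmer than the deletion for the test to count, and failure to obtain the deletion should leave the gene unlisted.

The expected result, with fairly high confidence, is that the stop mutant matches the deletion, confirming loss of function within the assay's sensitivity.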